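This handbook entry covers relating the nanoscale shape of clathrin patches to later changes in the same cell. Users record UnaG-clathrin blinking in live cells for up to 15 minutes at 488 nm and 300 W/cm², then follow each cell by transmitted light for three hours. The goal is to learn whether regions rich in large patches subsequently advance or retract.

Ordinary oxygenated medium seems safest, but it shortens blinks about fivefold and lets intense light freeze cells, spoiling the follow-up.

1. Make phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8, because scavenging generates acid.
2. Add glucose oxidase to 560 µg/mL and catalase to 400 µg/mL just beforehand, for brighter events and cell protection.
3. Include 0.3–1 µM bilirubin, which sustains blinking despite oxygen depletion.
4. Afterwards, restore growth medium and compare motility with unilluminated cells, since protection is established only for Cos7 and may not preserve normal behavior.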